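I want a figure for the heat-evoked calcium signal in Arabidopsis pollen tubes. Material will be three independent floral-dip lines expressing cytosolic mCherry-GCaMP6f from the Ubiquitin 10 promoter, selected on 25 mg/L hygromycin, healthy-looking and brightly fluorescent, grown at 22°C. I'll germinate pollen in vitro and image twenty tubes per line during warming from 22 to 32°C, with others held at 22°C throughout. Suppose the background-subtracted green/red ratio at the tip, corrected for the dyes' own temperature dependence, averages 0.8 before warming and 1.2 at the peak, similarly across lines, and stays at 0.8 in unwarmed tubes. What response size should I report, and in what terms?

Let's start with what we measure. GCaMP6f brightens with calcium, while the attached mCherry tracks how much sensor is in view, so the ratio largely cancels expression level and tip thickness. We go from 0.8 to 1.2, a rise of 0.4, and dividing by the baseline gives us 0.5.

Could something other than calcium produce that? We have already corrected for the fluorophores' temperature dependence, and the flat unwarmed tubes argue against bleaching or drift. That leaves pH, since GCaMP is more pH-sensitive than mCherry. To explain the whole rise, we would need the cytosol to become more alkaline by roughly several tenths of a unit. Warming tends to lower cytosolic pH slightly, so that is an unlikely explanation.

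We might also wonder whether a brightly expressed sensor buffers the signal. It could blunt fast spikes, but strong buffering should disturb calcium-dependent tip growth and vary with expression. Similar responses in three independent lines give us little reason to suspect it. What we can't do is translate the percentage directly into concentration, because GCaMP responds nonlinearly and we have no calibration inside the tubes.

So we report a peak increase of about 50% in the temperature-corrected tip GCaMP6f/mCherry ratio (ΔR/R₀ = 0.5, or 1.5-fold, from 0.8 to 1.2) on warming from 22 to 32°C, with no change in unwarmed tubes. We give the spread for each line's twenty tubes and describe the result as a heat-evoked rise in tip cytosolic calcium, expressed in ratio units.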